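Viral delivery of a calcium indicator is meant to let researchers watch the same mouse neurons repeatedly. Cerebellar interneurons near the injection, however, can degenerate within two weeks, for unknown reasons, before the customary wait for expression is over. Any sustained treatment may use up the cells it was meant to reveal.

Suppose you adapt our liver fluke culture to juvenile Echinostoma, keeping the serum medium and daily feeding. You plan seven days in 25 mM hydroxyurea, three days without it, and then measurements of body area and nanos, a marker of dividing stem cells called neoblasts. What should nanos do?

This exposure is long, and tolerance is untested. As injury accumulates, cells can lose the ability to respond. Neoblasts may thus be spent before sampling, like the interneurons, and you would wrongly distrust their marker.

In juvenile Fasciola, this regimen cannot be considered reversible: growth resumes within three days of washout, but nuclei labelled by EdU during DNA synthesis stay scarce. Suspect that nanos will stay low in Echinostoma, and check as follows.

1. Sample treated and age-matched untreated worms on days seven and ten.
2. Give separate worms a final 24-hour EdU pulse.
3. Expect low nanos while labelling is low, whatever the body size.
4. Require rebound only at a dose shown to let labelling return.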